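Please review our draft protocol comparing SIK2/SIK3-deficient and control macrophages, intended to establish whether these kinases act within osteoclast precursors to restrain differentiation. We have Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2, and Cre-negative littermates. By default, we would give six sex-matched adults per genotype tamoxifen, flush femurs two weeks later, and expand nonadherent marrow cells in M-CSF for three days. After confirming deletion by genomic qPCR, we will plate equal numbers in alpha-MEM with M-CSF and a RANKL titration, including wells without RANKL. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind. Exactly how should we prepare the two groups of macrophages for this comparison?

The claim is that SIK2 and SIK3 act within precursors, so the two cultures must differ in their own kinases without also differing in their history. Ubiquitin-CreERt2 deletes throughout the mouse, including in osteoblasts and osteocytes. PTH normally signals in those cells by inhibiting SIKs, so deletion should mimic sustained PTH stimulation, raising RANKL and bone turnover. Transcription responds within hours to days of kinase loss, and marrow myeloid populations turn over within days. Two weeks therefore allows several generations of precursors to develop in an abnormal environment.

Three days in M-CSF would wash away soluble signals, and taking nonadherent cells removes most stroma. Neither step reliably erases priming or a changed proportion of committed precursors. A twofold enrichment of those precursors could produce a difference as large as the one sought, despite equal plating. Wells without RANKL would reveal spontaneous differentiation but miss heightened sensitivity, while genomic qPCR and blind scoring cannot show where an effect originated.

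Deleting in culture removes this ambiguity and fits within the expansion period. Treating both genotypes balances the drug's estrogen-receptor effects, although Cre-negative cells cannot control for Cre activation, which can impair proliferating marrow cells.

Tamoxifen treatment of the mice thus carries a substantial risk of making an environmental effect look cell-intrinsic, and both groups should instead come from untreated animals. Nonadherent marrow from the six mice per genotype should be expanded separately in M-CSF, with identical 4-hydroxytamoxifen exposure for about three days. A concentration of 0.3–1 µM is a customary starting range, with adequacy judged by the planned qPCR at both loci. The cells should then be washed, given about two more days in M-CSF for residual protein to decay, and plated at equal viable numbers for the RANKL titration. A parallel CreERt2 culture without floxed alleles should be included to account for Cre toxicity.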